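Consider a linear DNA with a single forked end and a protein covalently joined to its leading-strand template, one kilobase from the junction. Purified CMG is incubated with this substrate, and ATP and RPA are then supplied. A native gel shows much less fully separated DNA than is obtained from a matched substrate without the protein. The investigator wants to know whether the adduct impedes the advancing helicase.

Dismissing this inhibition as a loading artifact would throw away a real result. That concern arises on short forks, where a protein bound beforehand lies close enough to the junction to crowd incoming CMG, and the remedy is to load the helicase first. Here the adduct is a kilobase away, leaving the entry site clear. Its covalent bond also rules out spontaneous release. The ordinary comparison therefore stands. Divide separated DNA by total DNA in each lane, compare the two substrates, and read the deficit as impeded progress after loading.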